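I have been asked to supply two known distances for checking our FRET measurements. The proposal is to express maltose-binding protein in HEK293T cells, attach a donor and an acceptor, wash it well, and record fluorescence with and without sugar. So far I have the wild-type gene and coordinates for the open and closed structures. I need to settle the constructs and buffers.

My first concern is whether I will have any open protein. From these cells, the wild-type pocket can come out already filled, apparently by a host ligand that stays through extensive washing and ion exchange. Maltose binds with only micromolar affinity and leaves quickly, but that tells me nothing about another ligand. I could measure the closed state twice and call one reading open.

So I will build W340A into the constructs from the start. It weakens the pocket enough to restore switching, and moves the maltose Kd from about 2 µM to 280 µM. The sugar must rise accordingly. Since occupancy = [L]/(Kd + [L]), 1 mM fills only 78% of sites, while 10 mM fills 97%. I will use 10 mM and confirm the plateau by titration.

I also want one pair that shortens on closure and one that lengthens. The evidence for carryover is thin and the ligand is unidentified, so my own test matters. I will call the buffer sample open only after seeing opposite, saturable shifts of about the predicted size.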